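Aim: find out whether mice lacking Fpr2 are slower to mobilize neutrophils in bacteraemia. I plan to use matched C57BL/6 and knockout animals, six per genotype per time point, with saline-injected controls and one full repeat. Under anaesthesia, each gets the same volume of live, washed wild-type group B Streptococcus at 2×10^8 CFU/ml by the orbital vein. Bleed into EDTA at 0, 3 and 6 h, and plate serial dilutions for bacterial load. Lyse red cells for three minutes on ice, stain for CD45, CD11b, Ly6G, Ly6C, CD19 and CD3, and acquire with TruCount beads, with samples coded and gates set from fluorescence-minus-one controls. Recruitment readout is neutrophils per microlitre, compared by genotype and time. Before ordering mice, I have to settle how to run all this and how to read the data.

Let's follow a neutrophil from the marrow to the cytometer. Once released, it can circulate, stick in lung or liver vessels, enter tissue or die. Our count is the balance of these, so it measures net mobilization into blood. Greater sequestration in knockouts could mimic slower release, but over the first hours marrow output is a major driver, and the marrow reserve greatly exceeds the circulating pool. Counting femoral neutrophils at termination separates the two, because delayed release leaves more behind.

Could haemolysin destroy enough cells to fool us? If we inject 100 μl, we deliver 2×10^7 CFU, initially roughly 10^7 per ml of blood, and the liver and spleen should remove much of that quickly. The haemolysin is largely associated with the bacterial surface, so extensive killing needs sustained contact at high bacterial numbers. Knockouts would need a much heavier, persistent load for this to explain a large deficit. That is unlikely to dominate so early, and our plating will reveal such a divergence. A viability dye helps, although it misses fully lysed cells.

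Next the neutrophil enters our tube. Three minutes of cold red-cell lysis should spare it, but any spin before the beads are added loses cells that the beads cannot account for. We should therefore put a measured volume of well-mixed EDTA blood directly into the TruCount tube, stain, lyse and acquire without washing, checking that lysis is adequate. We plate a separate aliquot promptly and bleed away from the injected orbit.

We can go ahead with this design. We count CD45+ CD11b+ Ly6G+ cells, including the Ly6G-intermediate immature ones, and compare each genotype's rise over its saline controls. A smaller rise at 3 h that catches up by 6 h supports delayed mobilization, while a deficit at both times supports a reduced or more prolonged delay in response. Similar or higher knockout CFU rules out a weaker bacterial stimulus, and retained marrow neutrophils would locate the defect at release.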